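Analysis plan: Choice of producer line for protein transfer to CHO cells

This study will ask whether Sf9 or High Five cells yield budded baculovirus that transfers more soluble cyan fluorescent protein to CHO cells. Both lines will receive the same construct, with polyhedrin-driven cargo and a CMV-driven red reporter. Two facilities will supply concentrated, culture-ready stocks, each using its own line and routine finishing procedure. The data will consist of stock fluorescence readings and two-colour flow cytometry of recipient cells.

Require both facilities to filter only the dilute supernatant, through 0.45 µm PVDF, and to concentrate and dispense aseptically by one shared procedure. A filter applied after concentration can sharply depress protein transfer while leaving titre nearly normal, making a handling difference look like a producer difference. Stocks finished that way will be replaced, because no general correction factor or safe pore size is known. Batches that fail a contamination culture will also be replaced.

Titre will be determined from red fluorescence at 24 hours:

Transducing units/mL = (0.1 × cell count) ÷ mL of stock yielding 10% red cells.

The primary outcome will be background-subtracted cyan fluorescence per cell at matched, non-saturating transducing doses. It will be read at six hours, subject to a pilot time course in CHO cells. Bulk stock fluorescence will be excluded because it counts released and enclosed protein alike.

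Any additional handling must first be tested on treated and untreated halves of one stock. A step that lowers cellular cyan while red stays level will be rejected.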